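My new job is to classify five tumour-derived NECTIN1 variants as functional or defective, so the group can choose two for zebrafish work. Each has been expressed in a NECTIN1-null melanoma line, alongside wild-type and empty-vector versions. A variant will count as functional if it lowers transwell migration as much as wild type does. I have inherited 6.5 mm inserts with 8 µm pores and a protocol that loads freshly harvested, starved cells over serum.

Every classification depends on the gap between wild type and empty vector, so I must protect that first. Harvesting pulls junctions apart. If serum is already waiting below, cells with working NECTIN1 may cross before reconnecting, and a sound variant would look just like a dead one. I need a dense layer with junctions in place before there is any gradient.

1. I will pilot density and settling time with the wild-type rescue, staining for α-catenin. I want viable cells with signal along shared borders. The dependence on these conditions is established in only one melanoma background, so ours needs checking.
2. I will detach all seven lines, wash out the serum, and resuspend them in serum-free medium. It must also lack insulin and IGF1, which can suppress junction formation.
3. Cell number is density times membrane area. My starting point is 120,000 cells/cm² on 0.33 cm², or about 40,000 per insert.
4. The cells will starve on the membrane for 12 hours, with 150 µL of that medium above and 600 µL below. If the gap proves narrow, I can try 24 hours, viability permitting.
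5. I will fix spare inserts to measure early crossing, then gently move the others into wells containing 10% serum, leaving the top serum-free.
6. I will fix after about 6 hours if the line is fast, or 10–24 hours if it is slow, and divide each underside count by the wild-type count from the same experiment.

Before scoring variants, I will run wild type and empty vector at high and low density, with and without settling, matching total starvation time. If contacts supply the restraint, sparse or unsettled wild-type cells should approach empty vector. I will nominate variants for the fish only from runs in which wild type formed junctions and clearly reduced migration.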